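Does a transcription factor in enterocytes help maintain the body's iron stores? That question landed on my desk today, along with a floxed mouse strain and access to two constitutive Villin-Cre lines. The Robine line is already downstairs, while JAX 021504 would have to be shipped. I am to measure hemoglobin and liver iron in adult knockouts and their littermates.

Iron stores build up from uptake across many villi, so patches that keep the gene might supply enough to hide a defect. The line downstairs can leave a tenth to two-fifths of the epithelium undeleted at Lsd1, apparently concealing the illness that full deletion causes. I will therefore order JAX 021504.

Reports are inconsistent and my allele is different, so I need my own evidence. Before expanding, I will immunostain each intestinal segment from a few knockouts and divide protein-positive crypts by crypts scored. Unless that is close to zero, I will try another driver.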